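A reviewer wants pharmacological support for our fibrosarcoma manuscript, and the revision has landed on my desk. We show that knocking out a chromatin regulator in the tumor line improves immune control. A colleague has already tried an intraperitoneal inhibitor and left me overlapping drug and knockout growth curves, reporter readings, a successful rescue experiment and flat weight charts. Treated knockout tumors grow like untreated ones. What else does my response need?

I should test immune dependence and count leukocytes before calling this drug equivalent to deletion. Our existing data tie its growth effect to the target, but the compound circulates through the whole mouse. It could deplete immune cells without changing body weight or the growth of knockout tumors.

I will set up drug versus vehicle and knockout versus parental cells in both normal and Rag2-deficient animals. For each pair, R is mean intervention volume divided by mean control volume, and I will test the interaction with host on log volumes. If the knockout's R returns to about 1 without lymphocytes while the drug's remains low, they work differently.

A separate cohort will give me CD45+ cells and subsets per milligram on day five, before size confounds things much, and at a later harvest. A decline would send me to blood, spleen and treated knockout tumors. Support for this kind of reversal is thin and conflicting, so I won't assume it. Unless both readouts match, though, our mechanism will stand on genetics alone.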